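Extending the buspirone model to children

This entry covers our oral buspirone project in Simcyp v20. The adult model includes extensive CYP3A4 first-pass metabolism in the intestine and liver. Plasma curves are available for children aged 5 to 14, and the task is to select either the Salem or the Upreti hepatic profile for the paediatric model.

1. Record the intestinal settings after each selection. Simply switching profiles changes two organs, because Salem carries gut maturation and Upreti carries none.
2. Type the same gut curve into both runs. Otherwise, buspirone's heavy intestinal extraction lets gut differences pass for liver differences.
3. Cover maturing, flat and Upreti-shaped gut curves. Findings vary between laboratories, so each needs checking against our measurements.
4. Favour small AUC errors without an age trend, since averages can conceal poor scaling. If the liver ranking flips between gut curves, report hepatic maturation as unresolved.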